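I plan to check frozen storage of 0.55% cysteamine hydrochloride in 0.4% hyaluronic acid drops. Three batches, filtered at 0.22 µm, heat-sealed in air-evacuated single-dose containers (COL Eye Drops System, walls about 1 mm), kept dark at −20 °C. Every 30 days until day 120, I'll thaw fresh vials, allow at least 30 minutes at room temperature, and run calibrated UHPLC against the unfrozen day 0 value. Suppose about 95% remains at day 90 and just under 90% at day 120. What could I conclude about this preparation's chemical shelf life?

If a shelf life drawn from these numbers later proved wrong, I would first suspect that the assay had counted oxidised drug as intact. Cysteamine mainly forms cystamine, and a method with a reduction step would convert it back while calibrating perfectly. However, direct UHPLC normally separates the two, and your progressive decline suggests that it sees the loss. With fresh standards and no reducing agent, this is unlikely to mislead you.

The other unseen step is thawing, when oxidation could be mistaken for storage loss. Your solution is about 48 mM, and each oxygen molecule consumes up to four thiols, so air-saturated liquid holds enough for only roughly a 2% loss. Little more will cross a 1 mm wall in half an hour. Similar handling at each time point also cannot explain the extra five-point fall by day 120. Slow oxygen entry over months, reacting with drug concentrated between ice crystals, is more plausible, and that is real storage degradation. Just keep the thaw time consistent and mix the viscous solution before sampling.

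Using the usual 90% content limit, you could conclude that the preparation has a chemical shelf life of 90 days, unopened and dark at −20 °C in these containers, provided all three batches comply. Day 120 fails, narrowly, and the data do not justify a date between the two. This covers content shortly after thawing, so any period of refrigerated storage or use afterwards needs its own test.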